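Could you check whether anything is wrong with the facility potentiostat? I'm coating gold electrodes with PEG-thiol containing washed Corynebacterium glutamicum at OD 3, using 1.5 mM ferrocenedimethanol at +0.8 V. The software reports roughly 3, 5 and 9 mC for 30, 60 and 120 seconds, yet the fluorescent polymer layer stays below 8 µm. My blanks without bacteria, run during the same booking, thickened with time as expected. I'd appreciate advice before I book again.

The potentiostat is very probably fine, since your blanks grew normally during the same booking. My best bet is that 1.5 mM mediator is too little with live cells present. The bacteria probably reduce oxidized ferrocenedimethanol before it can oxidize the PEG thiols. The mediator then shuttles between cells and electrode, passing charge while making little gel, so extra time helps little until oxidant supply outpaces that loss. Your numbers imply a steady 67 µA or so after the first 30 seconds, which fits recycling, although thiols also recycle the mediator.

Two other causes are worth checking before you book. Adding cells may dilute the PEG or acidify the mix, slowing crosslinking, so match the blank's final concentrations and confirm the pH is still 7 to 7.4, using stronger buffer if needed. Cells could also interfere with staining or imaging, so check an existing film's height by focusing on the gold and then on beads settled on top.

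Start the next session with 60 second runs without PEG, comparing mediator alone, mediator with cells at OD 3, and mediator with supernatant from that suspension. A higher sustained current only with cells supports cellular recycling. If the supernatant raises it too, suspect soluble reductants and wash again immediately before use. Normal gel growth with heat-killed, washed cells would further implicate metabolism.

For the coating itself, raise the mediator to 5 mM, keeping OD 3, +0.8 V and your three deposition times, alongside a matched blank. With E. coli, gels tend to grow poorly below roughly 2 mM even at modest densities, so I wouldn't rely on using fewer cells. Rest the cells in aerated, carbon-free buffer for 30 to 60 minutes, wash them, and mix with PEG just before depositing. Resting may help only partly, because C. glutamicum can draw on stored glycogen. Raising the voltage is unlikely to help, as mediator oxidation should already be limited by transport. Judge success by thickness, since equal charge at different mediator concentrations needn't give equal gel.

If that works, tune thickness with time. The minimum concentration may differ for your organism on gold, so test a series with cells present before going lower. If films stay too thin at the loading you need, cast the cells in PEG-thiol with a PEG-vinyl sulfone crosslinker, giving up electrical patterning.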